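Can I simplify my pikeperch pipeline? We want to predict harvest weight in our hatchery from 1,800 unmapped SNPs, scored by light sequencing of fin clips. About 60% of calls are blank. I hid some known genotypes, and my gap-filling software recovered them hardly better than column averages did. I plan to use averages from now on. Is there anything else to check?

Check weight prediction before switching. Median recovery R² can sit near zero while imputation still improves breeding values, possibly because weak clues about kinship add up over many SNPs. The benefit tends to be largest in very incomplete data, just where recovery looks worst.

Build two matrices from all your fish, without using their weights: one filled by iterative random forest regression, left unrounded, and one by averages. Run GBLUP on both with the same repeated cross-validation folds. Keep whichever gives the higher correlation with held-out weights. A gain isn't guaranteed, since the evidence comes from crops.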